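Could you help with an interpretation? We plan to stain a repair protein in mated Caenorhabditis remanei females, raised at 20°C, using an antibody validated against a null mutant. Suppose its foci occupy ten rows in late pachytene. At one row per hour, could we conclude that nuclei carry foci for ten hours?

Antibody specificity would be the usual objection, but your null control covers that. My concern is that your clock was set on other nuclei, and a transferred rule makes new material resemble the old. In plastics, assuming that plasticized poly(lactic acid) forms the same crystals as the pure polymer overstates its crystallinity.

Your rule is a C. elegans average from meiotic entry onward, so you have changed both species and region. I suspect ten hours is too short, which would make repair look quicker than it is.

Even in C. elegans, speed falls from 1.2 rows per hour in early pachytene through 0.8 to 0.57 in late pachytene, where ten rows take nearly 18 hours. Your species needs its own measurement. Photoconvert three rows of Dendra2-tagged histone where the foci begin, reimage at least five gonads ten hours later, and divide your ten rows by the speed you find.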